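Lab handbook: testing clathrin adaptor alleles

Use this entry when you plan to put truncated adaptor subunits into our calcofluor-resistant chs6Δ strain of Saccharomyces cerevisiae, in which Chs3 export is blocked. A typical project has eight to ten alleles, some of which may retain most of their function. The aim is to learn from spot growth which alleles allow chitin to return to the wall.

Most people reach for YPD with 50 µg/mL calcofluor, but an allele that restores some chitin can look completely resistant there.

1. Pour synthetic complete (SC) plates with 50 µg/mL as well, because SC can uncover weak suppression. Why it does so is unresolved.
2. Include 0.7 M KH2PO4, pH 7.0, at one tenth of the final volume, because this keeps the dye from precipitating.
3. Spot wild type, the parent and a known weak suppressor beside your alleles on both media at 0, 50 and 100 µg/mL. The working conditions may vary with background and recipe.
4. Score at the lowest dose that separates the weak control from the parent. Count partial inhibition, checking the dye-free plate to exclude general slow growth.
5. Distrust sensitivity seen only on YPD at 100 µg/mL, since limited evidence suggests it can occur without added chitin.
6. Measure chitin by alkali extraction, chitinase digestion and an N-acetylglucosamine assay whenever plates conflict or an allele is central to your argument. Report restoration only if chitin exceeds the parent's.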